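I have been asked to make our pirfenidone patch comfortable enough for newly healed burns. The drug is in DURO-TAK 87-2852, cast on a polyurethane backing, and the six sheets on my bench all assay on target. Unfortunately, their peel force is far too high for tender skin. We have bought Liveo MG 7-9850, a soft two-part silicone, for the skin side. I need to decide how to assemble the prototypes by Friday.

Most people would cure the silicone on a liner and laminate it, sparing the drug some heat. That bond can be so weak that the silicone stays on the patient. Cured gel probably releases from acrylic as it does from skin, whereas liquid wets and anchors. I will therefore cure it directly on the matrix.

That makes incomplete cure my main risk. I need a uniform matrix with under 1% residual solvent, so I will dry it at 80 °C for an hour and measure what remains. After taping the cooled sheet to paper, matrix upward, I will mix the silicone 1:1, degas it and knife-coat within 30 minutes. My target is 15–20 mg/cm², checked by weighing coated and uncoated discs, because 10 mg/cm² is borderline and may delaminate. Each sheet then gets 20 minutes at 80 °C, followed by a polyethylene liner.

The evidence against lamination is only qualitative, so I will press samples down, peel them and look for transfer. I will also recheck drug content and release.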